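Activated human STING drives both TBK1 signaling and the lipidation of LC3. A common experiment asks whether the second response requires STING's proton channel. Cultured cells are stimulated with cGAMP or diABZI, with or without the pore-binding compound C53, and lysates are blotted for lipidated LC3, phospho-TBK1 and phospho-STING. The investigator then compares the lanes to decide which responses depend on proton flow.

The answer depends on when C53 is added. Most lipidation occurs on vesicles that STING reaches after crossing the Golgi. Given with or before the agonist, C53 traps STING in pre-Golgi puncta that still activate TBK1. Lost lipidation with preserved phosphorylation could therefore reflect failed transport alone.

First, fix cells 0, 30, 60, 90 and 120 minutes after stimulation. Stain STING with GM130 or Golgin97, avoiding TGN46, which leaves the Golgi upon activation. Divide each cell's Golgi-overlapping STING intensity by its total STING intensity, and find when this fraction peaks before LC3 puncta form, typically at 30–60 minutes.

Then stimulate with agonist alone, add C53 at that peak, and leave it on until lysis two hours after stimulation. Late addition gives a false negative because lipidation saturates. Include agonist-only, C53-only and simultaneous-addition controls. Confirm Golgi entry and exit by confocal imaging, and channel block with lyso-pHluorin.

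Lipidation lost despite normal transport supports channel dependence, although only pharmacologically. Findings on trapping differ between laboratories, so test for it in your cells.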